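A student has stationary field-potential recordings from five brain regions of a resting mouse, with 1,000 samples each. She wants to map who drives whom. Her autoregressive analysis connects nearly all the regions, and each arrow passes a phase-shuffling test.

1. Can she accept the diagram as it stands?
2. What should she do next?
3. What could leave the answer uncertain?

1. Neural couplings can be nonlinear, and a few such links can make linear models invent connections network-wide that survive phase shuffling. She cannot accept it yet.

2. She should compute partial mutual information on mixed embedding (PMIME), which finds informative past values without assuming linearity. A much sparser, conflicting result casts doubt on every original arrow.

3. PMIME can fail when coupling is frequency-specific, and neither approach is dependable if that coupling is also nonlinear. Published experience is mixed, so she should check both against simulated networks resembling her data.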